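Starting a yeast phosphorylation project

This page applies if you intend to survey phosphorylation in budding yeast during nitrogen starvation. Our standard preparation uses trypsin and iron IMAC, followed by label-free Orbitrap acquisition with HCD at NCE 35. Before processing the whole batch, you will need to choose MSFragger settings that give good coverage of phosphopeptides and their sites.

1. Set aside a few runs for choosing the search. In human samples at this energy, treating phosphate solely as labile offsets gives around 15% more matches than the seemingly safer hybrid of offsets and variable modifications. The same can happen in yeast, so check.
2. Build the fully labile search first, since much of the phosphate detaches. Remove variable phosphate, select labile mode, and restrict offsets of 0, 79.96633, 159.93266 and 239.89899 Da to S, T and Y.
3. Enable delta mass localization with a −18.01056 Da fragment remainder and no diagnostic or peptide remainder ions. Leave neutral loss removal on, as water loss matches this mass.
4. Repeat with variable-to-offset splits of 1:2, 2:1 and 3:0. For comparability, report shifts as variable modifications and use Percolator at 1% FDR throughout.
5. Localize separately, for example with PTMProphet, because a summed offset gives no individual positions. Count matches, peptides and confident sites for singly and multiply phosphorylated peptides.
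6. Adopt fully labile searching if it leads without sacrificing sites. If not, process the batch with the best remaining split.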